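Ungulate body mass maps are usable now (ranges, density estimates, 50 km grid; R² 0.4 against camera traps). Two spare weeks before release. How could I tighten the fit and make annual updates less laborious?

An R² of 0.4 is respectable at 50 km, so I'd give one week to automation and the other to the fit.

Automate first, so experiments are cheap. Build one pipeline in targets or Snakemake, with dated inputs, pinned packages, a saved synonym table and an automatic report flagging changes since the last release.

For the fit, mask ranges by habitat, then check densities for the heaviest and commonest species, especially inside versus outside protected areas. Try a run with equal species weights too, since rough densities can let the wrong species dominate a cell, though it may not help if your heavier species are consistently rarer. Correct camera rates for detection distance, since large animals trigger cameras from farther away, and compare log mass on both sides.

Keep only changes that help in held-out regions. If none do, release the current version with an uncertainty layer.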